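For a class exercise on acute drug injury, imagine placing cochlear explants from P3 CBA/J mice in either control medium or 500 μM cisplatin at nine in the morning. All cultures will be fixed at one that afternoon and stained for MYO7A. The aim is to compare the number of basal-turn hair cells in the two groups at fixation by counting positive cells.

Question 1. Under what conditions does a MYO7A count misrepresent hair cell survival after cisplatin?

Answer. In neonatal mouse cochlear explants, a full day in 500 μM cisplatin leaves the stain barely detectable even though nearly all hair cells remain. Counting positive cells then mistakes fading for death, and survival has to be scored from phalloidin and intact nuclei.

Question 2. Which detail decides whether that applies to this exercise?

Answer. The deciding detail is the interval between dosing and fixation, which is four hours. At that time MYO7A remains usable in these explants, even at 750 μM. Whatever process later removes the signal has not yet compromised the count, and the tissue is fixed before it does.

Question 3. How should the class obtain its result?

Answer. The class should use the ordinary antibody count as planned. Count MYO7A-positive cells along 100 μm of basal turn in at least four organs per group, and express the treated mean as a percentage of the control mean at four hours.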